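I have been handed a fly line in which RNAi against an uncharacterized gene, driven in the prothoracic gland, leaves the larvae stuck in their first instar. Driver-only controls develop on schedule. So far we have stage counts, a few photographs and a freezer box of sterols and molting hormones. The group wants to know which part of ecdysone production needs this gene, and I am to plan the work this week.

These larvae presumably stall because the gland makes too little hormone. RNAi leaves some activity, though, and extra substrate raises output. Even with the whole pathway weakened, cholesterol or 7-dehydrocholesterol could carry most of them through one molt. If I counted second instars (L2) against vehicle, I could get an excellent P value and wrongly blame cholesterol supply. What I need is the furthest stage reached, with ecdysone as my yardstick.

I will give knockdowns and controls vehicle, cholesterol, 7-dehydrocholesterol, ecdysone or 20-hydroxyecdysone, adding 5β-ketodiol and 5β-ketotriol groups if I can get them. Cholesterol will start at 40 µg per ml of food. An npc1a knockdown will show me a real supply defect, since cholesterol restores its development.

On day 5 at 25°C, I will count L1, L2 and L3 and note body size, then keep the cholesterol vials to see whether development finishes. From the L3 fractions I will calculate (precursor − vehicle)/(ecdysone − vehicle). A value near one means full rescue, whereas small, stalled L2 larvae mean partial compensation. There is no validated cutoff, so I need replicates. If ecdysone itself gives few L3, I must sort that out first.

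Essentially normal development on cholesterol would suggest uptake or trafficking. A jump from poor to full rescue would put the last limiting step between those two compounds, without clearing earlier steps. Steady improvement along the series would suggest a pathway-wide reduction. If I lack the late intermediates and only hormone works fully, I cannot separate that from a block after 7-dehydrocholesterol.

Dose, uptake or stability could also create a gradient, and these patterns rest on few knockdowns. I will therefore measure nvd, spok, sro, phm, dib and sad transcripts, delaying RNAi until L2 with temperature-sensitive Gal80 to get L3 ring glands. I must dissect them, because a small gland alone lowers whole-body values.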